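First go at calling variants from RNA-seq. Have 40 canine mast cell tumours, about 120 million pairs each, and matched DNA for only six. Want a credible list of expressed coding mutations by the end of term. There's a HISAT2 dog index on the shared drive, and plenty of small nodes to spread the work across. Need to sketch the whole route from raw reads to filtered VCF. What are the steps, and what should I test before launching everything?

I'd use fastp, HISAT2 with read groups, MarkDuplicates, SplitNCigarReads, base recalibration, Mutect2, FilterMutectCalls and VEP. Remove germline variants using Dog10K and any normal DNA, then editing sites and junction-adjacent calls. Start at depth 20, five alternate reads and 10% allele fraction.

Check that the index, annotation and variant resources share an assembly. Run one tumour per node, with a fixed --known-splicesite-infile and --no-temp-splicesite, because HISAT2 otherwise learns junctions as it goes, and splitting a sample can make some multimapped reads look unique and pass mapping quality filters. Parallelise calling by interval. Two-pass STAR is a good alternative given about 32 GB of memory.

Pilot the six DNA-matched cases, recording runtime and memory. Tumour DNA tests accuracy, while normal DNA reveals germline leakage. Inspect KIT exons 8, 9 and 11 separately, since callers often miss tandem duplications, and treat unmatched calls as candidates until validated.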